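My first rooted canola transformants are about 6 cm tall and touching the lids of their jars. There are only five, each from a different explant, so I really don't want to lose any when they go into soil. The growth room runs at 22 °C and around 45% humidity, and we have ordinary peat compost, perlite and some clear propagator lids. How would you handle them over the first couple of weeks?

I'd pot them now and wean them slowly under the propagator lids, since the main danger is water loss at 45% humidity. First take a backup if you can: put a side shoot or spare node from each onto fresh medium with your usual Agrobacterium antibiotic. Then pot the strongest two and follow with the rest a few days later.

Loosen the jar lids for two days beforehand. Mix about two parts compost to one of perlite, moisten it and let it drain in 7 to 9 cm pots. Ease each plant out and wash off all the agar in lukewarm water, because its sugar feeds mould. Remove dead leaves, plant with the crown at the surface, water in, label and cover immediately. Do one at a time, as they can wilt in minutes.

Keep the vents shut for three or four days at 22 °C, with 16 hours of gentle light, around 50 to 100 µmol/m²/s. Lift the lids briefly each day and keep leaves off the wet plastic. Open the vents gradually over days four to seven, prop the lids up during the second week, and remove them at around days ten to fourteen, once new leaves are growing. Do that on a morning when you can watch them. If one flags, cover it again and retry in two days.

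Overwatering is the other common killer, so water only when the surface starts to dry and never leave the pots standing in water. Wilting under a closed lid in wet compost suggests root or stem rot. In that case, cut off the healthy top and root it in damp perlite under cover.

Some of the original leaves will probably yellow, which is normal. Once the plants are uncovered, raise the light and start half-strength feed. They may flower early and small, so have bags ready to self each line separately.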